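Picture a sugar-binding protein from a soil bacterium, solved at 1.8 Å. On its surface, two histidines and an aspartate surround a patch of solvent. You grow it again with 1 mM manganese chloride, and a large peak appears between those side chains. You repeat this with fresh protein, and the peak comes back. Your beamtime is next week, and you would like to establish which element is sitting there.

Most of you would check the manganese edge and go home. But a site that is half zinc still jumps about threefold there. Nobody has to add that zinc. It comes with reagents, tubes or the protein, and it generally grips these ligands harder than manganese does. It can even dominate a site that fills only when you add manganese.

So ask about zinc directly. Record emission spectra at 12 keV from crystals grown with and without the salt. Scan every candidate's edge, always including zinc. Then, on one crystal at low dose, bracket each edge: 6.50 and 6.60 keV for manganese, and 9.60 and 9.70 for zinc.

Make anomalous maps with the same phases and resolution. Divide your site peak by the mean sulfur peak, and multiply by sulfur's f″, which is 0.8 near the manganese edge and 0.4 near zinc's. Each jump, divided by 3.4, is roughly that metal's occupancy.

If both jump, report a mixture. How often does that happen? The evidence is thin, so measure your own crystal.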